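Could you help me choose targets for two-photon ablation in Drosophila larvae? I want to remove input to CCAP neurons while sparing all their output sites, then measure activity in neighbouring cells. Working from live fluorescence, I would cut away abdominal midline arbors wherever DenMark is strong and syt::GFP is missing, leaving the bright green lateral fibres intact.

Those cuts would remove outputs too. The midline arbors make clear-vesicle synapses however bright the lateral fibres look by comparison, and syt::GFP may miss them by associating mainly with peptide granules.

First map your targets in fixed larvae from separate nsyb::GFP and syt::GFP crosses, identically stained for GFP and CCAP, using lateral fibres as each animal's reference. Check peptide-free, nsyb-only stretches for synapses by electron microscopy. Because nsyb::GFP covers these arbors incompletely, a doubly dark target is not guaranteed output-free. Design and interpret the ablation as removal of a mixed input and output arbor.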